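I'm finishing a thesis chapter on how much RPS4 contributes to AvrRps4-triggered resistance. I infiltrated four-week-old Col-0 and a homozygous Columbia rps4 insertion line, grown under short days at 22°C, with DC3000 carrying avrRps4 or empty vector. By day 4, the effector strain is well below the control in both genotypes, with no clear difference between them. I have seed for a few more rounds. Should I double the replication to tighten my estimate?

The combination of Columbia and 22°C is what stands out. This accession carries SNC1, which helps make up for missing RPS4 under cool conditions. Just two degrees higher, the same knockout can lose all its resistance while Col-0 keeps it. Extra replicates at your present setting would probably just sharpen an estimate near zero.

Spend the seed on plants grown and infected at 24°C, with a 22°C comparison. Experience across labs is inconsistent, so that comparison is your check that the effect applies to you. Record temperature at rosette level, leave light and humidity unchanged, and stay well below 28°C, where Col-0 fails too.

Give both genotypes each strain at 5×10⁴ CFU/mL and sample on days 0, 2 and 4. Using mean log10 counts, calculate (Col-0 empty vector − Col-0 avrRps4) − (knockout empty vector − knockout avrRps4). That is RPS4's nonredundant contribution.

If both genotypes still resist, edge warmer. If they separate, repeat with a new sowing. Keep your existing data, described as showing no detectable requirement for RPS4 in Col-0 at 22°C.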